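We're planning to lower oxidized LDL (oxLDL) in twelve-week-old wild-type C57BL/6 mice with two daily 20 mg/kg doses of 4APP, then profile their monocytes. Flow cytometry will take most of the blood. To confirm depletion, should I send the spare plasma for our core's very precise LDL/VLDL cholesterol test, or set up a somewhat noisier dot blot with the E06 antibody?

The precise option counts the carrier, whereas your hypothesis concerns something it carries. Whenever the load on each carrier is free to change, fewer carriers can deliver the same amount.

E06 detects the load in question, oxidized phospholipid. After brief 4APP dosing in wild types, LDL can halve while its oxidation per unit nearly doubles. That offset is unexplained and thinly documented, but it means cholesterol could understate the remaining exposure twofold. Unchanged monocytes would then look indifferent to oxLDL.

Choose the blot, because depletion has to be judged per volume of plasma. Add EDTA and antioxidants at collection, spot equal volumes in replicate, and include native and oxidized LDL standards. Probe for apolipoprotein B too, but report that ratio separately, since it describes oxidation per particle. Unless E06 signal per mL falls beyond your assay and control variation, plan on reducing oxidation as well as secretion.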